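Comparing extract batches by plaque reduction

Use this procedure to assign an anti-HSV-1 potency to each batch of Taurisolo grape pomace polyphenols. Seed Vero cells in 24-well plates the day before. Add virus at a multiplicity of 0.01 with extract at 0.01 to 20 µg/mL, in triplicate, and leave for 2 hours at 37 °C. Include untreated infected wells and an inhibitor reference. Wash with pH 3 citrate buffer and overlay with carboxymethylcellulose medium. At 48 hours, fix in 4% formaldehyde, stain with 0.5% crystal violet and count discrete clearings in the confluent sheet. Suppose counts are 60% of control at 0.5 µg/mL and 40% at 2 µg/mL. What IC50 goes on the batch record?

The counts bracket the half-maximal point, so the IC50 is obtained by interpolating on a logarithmic concentration scale. Fifty percent lies midway between 60% and 40%, and the corresponding concentration is the geometric mean of 0.5 and 2 µg/mL, which is 1 µg/mL. Linear interpolation would give 1.25 µg/mL, but the logarithmic scale is the appropriate one for a dilution series.

This figure would be misleading if the extract reduced plaque numbers by injuring the Vero cells, since damaged cells support the virus poorly. For that to explain the result, roughly 1 µg/mL would have to disable about half the potential infection sites during a two-hour exposure, after which the extract is washed away. That is a low dose and a brief contact for a grape polyphenol mixture, for which toxicity would generally be expected at tens to hundreds of µg/mL or more. The readout also provides its own check. Plaques are counted as discrete clearings in a confluent, stained sheet, whereas appreciable toxicity would show as thinning or patchy detachment across the well. Cell damage is therefore not a credible explanation at the concentrations that determine this value.

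Enter an IC50 of approximately 1 µg/mL on the batch record, specifying HSV-1 plaque reduction in Vero cells with virus and extract added together for two hours. Record the inhibitor reference result alongside it, and use the same calculation for every batch.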